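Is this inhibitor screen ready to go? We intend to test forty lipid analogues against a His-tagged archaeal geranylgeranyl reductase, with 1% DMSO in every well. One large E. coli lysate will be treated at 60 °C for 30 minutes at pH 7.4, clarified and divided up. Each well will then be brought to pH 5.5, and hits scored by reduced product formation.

You are committing a whole batch to conditions that it hasn't yet encountered. Enduring heat doesn't show that a preparation can endure acid, where it may aggregate, conceivably through earlier damage or lingering host material. In your wells, that would shrink even the uninhibited signal. Real inhibition would be hard to resolve, and uneven losses could look like hits.

Replace the heat step first. Evidence is sparse, but this reductase can mostly precipitate at pH 5.5 after heating, yet stays soluble after affinity purification. Capture it from unheated lysate on cobalt or nickel resin, elute at pH 7.4, and acidify only while filling the wells. Run one inhibitor-free reaction with DMSO beforehand, and proceed if it makes product and the enzyme remains in the supernatant after spinning.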